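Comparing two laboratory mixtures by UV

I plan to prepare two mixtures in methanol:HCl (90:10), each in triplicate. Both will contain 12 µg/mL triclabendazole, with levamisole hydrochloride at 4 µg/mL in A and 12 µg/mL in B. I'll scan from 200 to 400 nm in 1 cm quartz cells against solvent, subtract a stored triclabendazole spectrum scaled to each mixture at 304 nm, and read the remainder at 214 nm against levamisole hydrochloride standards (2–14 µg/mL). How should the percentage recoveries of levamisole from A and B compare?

Levamisole has essentially no absorbance at 304 nm, so the signal there measures triclabendazole alone. Provided the stored spectrum was recorded in the same acidic solvent, scaling and subtracting it removes triclabendazole's contribution at 214 nm and leaves that of levamisole. Both levamisole concentrations lie within your standards, and samples and standards use the same salt.

The subtraction is the same size in both mixtures, but the remainder is not. As rough estimates, triclabendazole contributes a little over 1 absorbance unit at 214 nm, while levamisole contributes 0.3 in A and 1 in B. A subtraction error of 0.01 would therefore shift recovery by about 3% in A and 1% in B.

Subtraction also requires the raw readings to be linear. B will total roughly 2 absorbance units, at a wavelength where methanol absorbs some light too, so stray light could lower its reading. At an effective stray light level of 0.02%, the loss would be about 0.01 absorbance unit, or 1% of the levamisole signal. At 0.1%, it would be about 4%. On a well-maintained instrument with UV-grade methanol, this should be a small bias. If B does read noticeably low, a twofold dilution would restore its recovery if stray light is responsible.

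Expect similar recoveries, within a few percent of 100%, corresponding to about 4 µg/mL in A and 12 µg/mL in B, with A likely to show more scatter among its triplicates.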